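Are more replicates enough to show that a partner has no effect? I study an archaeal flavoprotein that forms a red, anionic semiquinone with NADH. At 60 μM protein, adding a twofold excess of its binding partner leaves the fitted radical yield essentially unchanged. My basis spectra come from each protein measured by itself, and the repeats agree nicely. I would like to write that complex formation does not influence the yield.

Replicates will reproduce any bias in your basis spectra. You are assuming that the semiquinone looks the same free and bound. If the complex absorbs less, a real gain in radical can disappear from the fit. For scale, with a semiquinone-minus-oxidized coefficient of 6 mM⁻¹ cm⁻¹ and a 1 cm cell, an absorbance loss of 0.06 conceals 10 μM, a sixth of your protein.

You can test that assumption directly. Bring the flavoprotein to its highest 377 nm absorbance with dithionite under anaerobic conditions, stop adding reductant, and mix with the twofold excess of partner. Overlay the result on the sum of the separate spectra, adjusted for dilution. An immediate decrease suggests an optical effect of binding once you rule out partner reduction and, by electron paramagnetic resonance (EPR), radical loss.

Then let EPR decide your claim. Quantify frozen endpoints with and without partner against a spin calibration curve, using double integrals, uniform nonsaturating conditions and a resting-protein blank. Evidence for such masking is limited to one protein pair, so your conclusion may survive. Matching spin counts would support it.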